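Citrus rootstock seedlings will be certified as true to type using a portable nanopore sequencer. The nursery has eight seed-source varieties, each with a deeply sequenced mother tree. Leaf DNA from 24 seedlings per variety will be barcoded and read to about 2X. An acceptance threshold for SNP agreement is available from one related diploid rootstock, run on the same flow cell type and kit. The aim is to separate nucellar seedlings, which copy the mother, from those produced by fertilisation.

The natural first move is to apply the existing threshold to all eight varieties, since the instrument and chemistry are unchanged. However, background disagreement can also depend on genotype, so a variety's true copies could all be discarded as hybrids.

Each run will therefore carry one to three independently prepared libraries from every mother concerned, read to 2X. Subsets of her deep data will serve only for tuning filters, because they omit library variation. Known nucellar and sexual seedlings will be included.

Agreement will be scored separately at maternal homozygous and heterozygous sites, and maternal libraries will be plotted by variety before any pooling. Concordant varieties will share cutoffs from fifth-percentile quantile regression, with coverage and control type tested as predictors. Low varieties will be fitted separately. Where known clones are lacking, the heterozygous cutoff will drop by the fifth-percentile gap between ordinary maternal libraries and known clones.

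No seed lot will be rejected wholesale without its mother's baseline. Evidence for this effect on nanopore data is lacking, so doubtful seedlings will also be genotyped with independent markers.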